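A tumor antigen can look worthless if vaccinated mice are tested when their response to the vaccine's carrier peaks. Killer T cells against the antigen may keep increasing for weeks, possibly because they start out rare, so an early screen can reject a useful candidate.

Likewise, depleting the protein DPP6 can seem to do little to the electrical properties of week-old cultured cerebellar neurons. The effect is much larger after two weeks, probably because the cells have matured. In both cases, an unfinished response is mistaken for an absent one.

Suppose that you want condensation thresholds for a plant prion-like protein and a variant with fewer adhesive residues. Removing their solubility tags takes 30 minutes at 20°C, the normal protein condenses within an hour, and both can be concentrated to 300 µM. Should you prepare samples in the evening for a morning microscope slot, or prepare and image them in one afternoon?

Here too, a potentially slow case could be judged on a fast schedule.

| | Early deadline | Slow response | False verdict |
|---|---|---|---|
| Vaccine | Carrier response peak | T cell expansion | Useless antigen |
| Neurons | One week | Electrical change | Failed depletion |
| Protein | Same afternoon | Variant's droplets | Cannot condense |

The afternoon option risks overstating the variant's threshold. Some weakly interacting prion-like proteins remain clear for 10–12 hours after cleavage before condensing, probably through slow nucleation. Whether this one does needs checking, so early clear wells give no lower bound.

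Take the morning slot. Seal the chambers on adding protease, keep them at 20°C, and compare both proteins at one time, at least 12 hours later. Reimage at 24 hours, and wait longer if droplets have reached lower concentrations.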